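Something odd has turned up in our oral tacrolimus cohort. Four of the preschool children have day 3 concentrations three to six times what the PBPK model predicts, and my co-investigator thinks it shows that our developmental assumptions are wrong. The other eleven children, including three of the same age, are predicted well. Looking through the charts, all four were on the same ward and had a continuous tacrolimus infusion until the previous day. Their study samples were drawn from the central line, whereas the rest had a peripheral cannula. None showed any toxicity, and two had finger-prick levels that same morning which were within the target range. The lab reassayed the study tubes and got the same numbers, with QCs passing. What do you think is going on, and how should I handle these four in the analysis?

Those four samples were very probably contaminated by the central line. Tacrolimus adsorbs to catheter material and leaches back into blood drawn through it, which can give falsely high levels for days or weeks, despite flushing and discarding. That fits the in-range finger-prick levels and the reassay, since the drug really is in the tubes. An error in developmental assumptions should also have affected the other three preschoolers.

Confirm from the nursing records that the infusion ran through the sampled line, and note which lumen was used, although a different lumen doesn't guarantee a clean sample. Compare the finger-prick and study sampling times relative to the dose, because a true peak can be several times a trough. If any child still has the line, simultaneous line and peripheral samples would be the most direct test. Otherwise, look for leftover peripheral EDTA blood from that morning.

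Check also that the simulations include the infusion, as the half-life is long enough for real carryover. If peripheral levels prove high too, look next at dosing errors and inhibitors such as azoles, though neither explains a normal level taken at the same time.

I would exclude from the primary analysis every sample drawn through a line previously used for tacrolimus, regardless of how well it fits. Keep the children and any peripheral samples, and use the two finger-prick results, flagged as capillary, if their timing and assay are suitable. Don't attempt a correction factor, because the contamination is too variable. Report the exclusion as post hoc, with a sensitivity analysis including those values. I'd leave the ontogeny unchanged, while acknowledging that the preschool evidence now rests mainly on three children.

Tell the ward and treating team now, since a falsely high level could prompt a dose reduction and risk rejection. Check whether any doses were changed on line results, and specify peripheral sampling in the protocol.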